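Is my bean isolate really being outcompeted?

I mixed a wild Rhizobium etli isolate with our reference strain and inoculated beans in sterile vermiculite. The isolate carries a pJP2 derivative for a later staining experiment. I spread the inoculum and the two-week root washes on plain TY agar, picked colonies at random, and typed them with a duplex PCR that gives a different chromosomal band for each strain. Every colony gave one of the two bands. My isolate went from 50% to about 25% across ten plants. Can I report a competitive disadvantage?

Yes, provided the variation among plants supports it.

A fall like this can mislead when a strain is recognised by resistance or staining encoded on its plasmid. Some wild rhizobia shed pJP2 derivatives despite the RK2 par genes, and their plasmid-free cells then go uncounted or are credited to the rival. In that design you need to measure unselected retention before interpreting anything.

You, however, grew the colonies without antibiotic and identified them by their chromosomes. A cell of your isolate gives the same band with or without the plasmid, so there are no missing cells to correct for.

Go ahead with the ordinary competitive index, which is the final odds divided by the starting odds: (0.25/0.75)/(0.50/0.50), or about 0.33. Work it out for each plant, average the log values, and check that their confidence interval excludes zero. If it does, report a roughly threefold disadvantage in root colonisation for the strain as you inoculated it, and state in your methods which construct it carried.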